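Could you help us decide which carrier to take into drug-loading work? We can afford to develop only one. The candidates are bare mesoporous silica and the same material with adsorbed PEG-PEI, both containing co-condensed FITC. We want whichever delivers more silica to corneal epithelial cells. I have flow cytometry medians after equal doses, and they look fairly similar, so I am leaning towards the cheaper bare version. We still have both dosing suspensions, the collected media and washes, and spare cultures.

Most people would begin by dividing one flow median by the other and calling this a tie. That could eliminate your better carrier. PEG-PEI can make this material roughly 5 to 20 times fainter in neutral buffer, however strongly its positive charge suggests the reverse. Similar cellular signals may therefore conceal very different amounts of silica.

First, establish the brightness of your candidates, since that range has little data behind it. Give a bare control the same incubation and washes used for coating, retaining the supernatants to look for lost dye. Read both at matched silica concentration with one gain, and calculate R = (coated − blank)/(bare − blank).

Second, put the liquid samples on a true concentration scale. Dilute each candidate's dosing suspension into its own set of standards, matching the medium or wash buffer being measured. Bring standards, blanks and samples to 1 M NaOH and rock them overnight, which dissolves the carriers and releases their dye into equivalent conditions. Measure at about 490 nm excitation and 520 nm emission. Each concentration equals (signal − blank)/slope from that candidate's curve. Multiply by volume and subtract from the dose to estimate what stayed in the well, remembering that this includes material on cell surfaces and plastic, and that the assay also counts free dye.

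Third, measure R again after digestion. A return towards 1 indicates that the dye was present but suppressed, whereas a persistent deficit suggests that coating removed some.

Fourth, resist dividing the coated flow median by R. Intracellular pH alters fluorescein brightness again, so a buffer correction cannot produce an uptake ratio. Even a higher median from the dimmer carrier would support greater uptake only qualitatively.

Finally, use your spare cultures to compare uptake with a pH-insensitive label or a label-free measurement, such as elemental silicon analysis with a control for surface binding. Commit the drug-loading budget on that result, and keep both candidates until you have it.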